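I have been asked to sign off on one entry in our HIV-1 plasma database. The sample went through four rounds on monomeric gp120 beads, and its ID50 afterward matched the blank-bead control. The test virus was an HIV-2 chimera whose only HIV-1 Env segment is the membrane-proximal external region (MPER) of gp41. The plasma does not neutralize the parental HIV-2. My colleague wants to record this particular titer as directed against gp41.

Ordinarily one takes activity left after gp120 adsorption to lie outside the monomer's epitopes, and the weakness of that reasoning is that N332 glycan antibodies can be left behind too. That matters when the readout is broad neutralization of HIV-1 strains. Findings on its frequency are inconsistent, so in that setting I would check adsorption against single and double glycan knockouts in several backgrounds.

Could such antibodies explain this number? The test virus has no HIV-1 gp120, so it does not present the HIV-1 supersite. Its parent is not neutralized, which ties the activity to the grafted segment. Glycan knockouts would add nothing to this entry.

I will therefore do the normal calculation, dividing blank-bead ID50 by adsorbed ID50 and treating anything above two as depletion. The ratio here is about one, just as antibodies to gp41 should give. I can approve the entry as MPER-directed neutralization of the chimera. If someone later wants to attribute the donor's breadth to MPER, that separate claim will need peptide competition against HIV-1 strains.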